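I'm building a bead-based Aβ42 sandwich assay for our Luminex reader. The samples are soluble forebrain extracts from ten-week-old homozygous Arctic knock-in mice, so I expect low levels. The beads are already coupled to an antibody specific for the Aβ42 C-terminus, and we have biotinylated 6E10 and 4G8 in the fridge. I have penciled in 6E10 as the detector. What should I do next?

Keep both detectors in contention. Although Arctic lies where 4G8 binds, an intact epitope does not guarantee 6E10 better sensitivity. On MSD plates, limited evidence actually favors 4G8 for similar brains, but beads need their own test.

Serially dilute one pooled extract and read it with each detector, including blanks and spiked samples. Select the antibody that quantifies Aβ42 at the greatest dilution with acceptable linearity and recovery. Then calibrate with synthetic Arctic Aβ42 before quoting absolute amounts, because the better detector can still underestimate mutant peptide.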